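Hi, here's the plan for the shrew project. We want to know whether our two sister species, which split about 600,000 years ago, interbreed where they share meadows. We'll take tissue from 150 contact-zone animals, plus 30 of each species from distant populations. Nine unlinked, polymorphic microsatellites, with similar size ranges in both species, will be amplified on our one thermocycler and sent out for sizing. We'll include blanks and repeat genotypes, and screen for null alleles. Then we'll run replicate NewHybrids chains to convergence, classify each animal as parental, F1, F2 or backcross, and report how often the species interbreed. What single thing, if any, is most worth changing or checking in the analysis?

The laboratory steps look adequately covered. PCR can introduce contamination, stutter and allele dropout, but your blanks, repeats and null-allele screen address those. Using one thermocycler introduces no difference between species, and unlinked loci suit the NewHybrids model. Distant reference populations may differ somewhat from local parentals, although the contact-zone animals also inform the estimated allele frequencies.

Sizing has a more consequential side effect, which is that it merges all alleles of the same length, whatever their ancestry. Over 600,000 years, shrews pass through hundreds of thousands of generations, ample time for microsatellites to mutate repeatedly to the same sizes. Sister species may also retain ancestral alleles. With similar size ranges, your loci could therefore be highly polymorphic yet share many alleles without any interbreeding.

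Overlapping ranges can still conceal useful frequency differences, so the panel may work, but nine loci leave little margin. Even with fully diagnostic markers, a first backcross carries an allele from the other species at only four or five loci on average. With shared alleles, pure animals can resemble backcrosses and real backcrosses can pass as pure. Misclassifying just 3% of 150 pure animals would give four or five apparent hybrids, enough to change your biological conclusion. Converged chains would not reveal this, since they can agree perfectly on an answer drawn from weak markers.

The main risk is that your hybrid frequency will partly measure classification error, so the one check I would add is a simulation of known genotypes. Use the allele frequencies in your distant samples to generate parentals, F1s, F2s and backcrosses, then analyze them with your intended settings and posterior threshold in realistic mixtures of 150, including some with no hybrids. Report only the classes that are reliably recovered, pooling hybrid categories if necessary, and infer interbreeding only if the observed count clearly exceeds what the hybrid-free mixtures produce.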